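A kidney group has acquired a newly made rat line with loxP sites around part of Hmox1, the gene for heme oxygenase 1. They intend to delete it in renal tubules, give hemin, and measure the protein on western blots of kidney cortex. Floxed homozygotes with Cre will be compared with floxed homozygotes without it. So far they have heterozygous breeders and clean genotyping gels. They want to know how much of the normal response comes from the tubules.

Consider what makes a band. Let W be the induced signal in a wild type, r the fraction of expression surviving the insertion, and d the fraction of that remainder removed by Cre. The control lane contains rW and the Cre lane contains rW(1 − d). Their difference is rWd.

Reading this difference as the normal tubular contribution assumes that r = 1. If r is one half, the difference halves, and if r is zero, it vanishes. Neither lane supplies W, and PCR can look correct at any r. The mouse Atf4 floxed allele MGI:4360510 is reportedly such a zero, although the evidence is narrow. Its cassette disrupts the first splice donor, leaving homozygotes deficient without Cre.

It follows that W must be measured separately. Ask the supplier for any wild-type comparison, and read other users' methods. Sequence across both insertions and align them with the normal gene, inspecting even noncoding exons for damaged splice sites. Intercross heterozygotes without Cre, test homozygote numbers at weaning against 25%, and watch for early deaths and knockout traits.

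Next comes the decisive measurement. Give hemin to wild-type and homozygous littermates, since a faint resting signal makes a poor denominator. Blot the cortex, subtract background, normalize to loading, and calculate:

r = induced Cre-negative homozygote signal / induced wild-type signal.

Verify the stimulus with a marker that does not require Hmox1, check downstream responses, and examine suspect splicing by RT-PCR. A blank wild type leaves r undefined and calls for troubleshooting.

If r is near one, judged against the scatter among wild types, and the rats are normal and lose protein after Cre, the planned comparison holds. This is the usual outcome. An intermediate r requires wild-type controls throughout. An r near zero leaves only a whole-body knockout, so the tubular question would need another validated allele or targeted knockdown.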